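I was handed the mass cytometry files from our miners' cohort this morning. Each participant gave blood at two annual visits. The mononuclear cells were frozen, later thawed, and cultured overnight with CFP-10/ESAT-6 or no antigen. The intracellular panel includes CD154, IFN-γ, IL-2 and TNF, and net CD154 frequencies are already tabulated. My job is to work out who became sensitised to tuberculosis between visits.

Net CD154 could make people look sensitised at baseline and hide their conversion. Metal tags won't remove overnight background, its counting noise or non-specific activation. I'll therefore count CD4 cells expressing any of the three cytokines and compare each visit's wells with the MIMOSA mixture model. I need both a false discovery rate of at most 0.01 and at least threefold background, then I'll look for negative-to-positive changes. Weak responses may slip through. Since CD154 findings are scant and inconsistent across labs, I'll check both readouts against interferon-gamma release assays.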